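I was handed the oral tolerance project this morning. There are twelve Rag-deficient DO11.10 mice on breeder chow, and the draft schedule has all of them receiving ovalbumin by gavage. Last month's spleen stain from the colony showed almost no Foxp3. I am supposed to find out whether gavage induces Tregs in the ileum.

Can that spleen be my baseline? No, because this strain's intestinal CD4+ cells can be more frequently Foxp3+ than wild type without any ovalbumin, while the thymus has no Tregs and the spleen barely any. Diet contributes, so I'll give six mice vehicle on identical chow and compare ileal counts and percentages, checking thymus and spleen too. Any new diet will need its own controls.

I can't settle origin afterward with Helios, Neuropilin-1 or demethylation, since the preexisting cells can mimic thymic Tregs. Not every lab sees them, so my controls must decide.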